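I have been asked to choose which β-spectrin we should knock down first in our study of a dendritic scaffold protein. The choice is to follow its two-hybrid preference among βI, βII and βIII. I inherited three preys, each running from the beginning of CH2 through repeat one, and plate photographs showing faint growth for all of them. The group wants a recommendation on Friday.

Before I rank these, I need to ask what they have in common. Each begins at a domain boundary, so each retains the first CH2 helix. In β-spectrins that helix can suppress binding even with CH1 gone. My faint patches could therefore hide a strong partner, and I could send us after the wrong gene.

I will align the three proteins to mouse βII and make the equivalent of 185–411 for each. That removes the helix while keeping the rest of CH2, the linker and the repeat. Each gets a matched control equivalent to 169–411.

Then I will spot all six on 0, 1, 2, 5, 10, 50, 100 and 200 mM 3-aminotriazole, with empty-bait controls and an expression blot. Tolerance will give me an order, though no affinities. If every shortened prey turns positive, I must consider stickiness from the broken fold and see whether bait point mutations abolish growth.

On Friday I will propose these clones. Whichever spectrin they favour, its relevance in dendrites will still need testing.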